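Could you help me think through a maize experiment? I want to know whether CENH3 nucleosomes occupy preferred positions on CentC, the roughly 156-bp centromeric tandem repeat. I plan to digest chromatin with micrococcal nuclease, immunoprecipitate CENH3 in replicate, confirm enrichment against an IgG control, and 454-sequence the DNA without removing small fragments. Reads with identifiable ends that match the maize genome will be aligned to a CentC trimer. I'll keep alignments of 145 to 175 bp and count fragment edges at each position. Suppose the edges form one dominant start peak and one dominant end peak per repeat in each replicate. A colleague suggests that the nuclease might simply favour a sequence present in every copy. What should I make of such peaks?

Micrococcal nuclease prefers linker DNA, but it also strongly favours certain AT-rich sites. On CentC, a favoured site would recur about every 156 bp, so cuts in neighbouring copies would release fragments of about 156 bp, well inside your 145 to 175 bp window. Aligning them to a trimer would stack their edges into one start peak and one end peak per repeat. Even with variably placed nucleosomes, your size filter could select those that happened to lie between two such sites.

Your controls cannot separate these explanations. Replicates share the enzyme's preference, and IgG only shows that the pull-down is specific. Digest naked maize DNA to a similar size range and analyse it identically. Peaks that are absent or much weaker there would support positioning, whereas matching peaks would call for a different cleavage method, since true linkers can also be AT-rich.

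Your colleague's explanation is therefore a real contender, and the peaks alone would not establish that CENH3 nucleosomes occupy preferred positions.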